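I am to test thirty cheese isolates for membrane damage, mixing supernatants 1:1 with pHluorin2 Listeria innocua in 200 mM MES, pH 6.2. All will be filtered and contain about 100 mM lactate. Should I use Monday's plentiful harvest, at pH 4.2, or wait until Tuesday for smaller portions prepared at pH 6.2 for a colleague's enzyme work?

Either way I am adding a crude mixture, whose other components may disable the test. Faecal DNA does this when inhibitors extracted with it delay PCR and hide parasites. My equivalent is Monday's combination of acid and lactate. Even against that much MES, it can dim the sensor and abolish both excitation peaks, for reasons unknown. With this reporter the error runs both ways, so I could drop a producer or chase an inactive isolate.

I will take Tuesday's neutralized portions, confirming pH 6.2 and correcting with NaOH if needed. After 30 minutes with cells, I will measure 520 nm emission at excitations of 400, 440 and 480 nm. I will believe a 400/480 ratio, including a normal one, only when F440 is below the mean of F400 and F480.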